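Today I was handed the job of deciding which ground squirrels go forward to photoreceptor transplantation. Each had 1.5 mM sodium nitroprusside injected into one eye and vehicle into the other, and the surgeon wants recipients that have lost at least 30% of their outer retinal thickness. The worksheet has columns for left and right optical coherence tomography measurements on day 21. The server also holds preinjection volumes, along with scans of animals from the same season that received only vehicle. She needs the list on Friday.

I could fill in the worksheet and take ratios, but is the vehicle eye still normal? At this concentration, nitroprusside can harm both retinas. A squirrel that lost 45% on one side and 30% on the other would score 1 − 0.55/0.70, or about 21%. I would turn away a qualifying animal.

So I need the preinjection volumes. For each eye, I will register several locations and calculate 1 − day 21 thickness/original thickness. I will do the same for the vehicle-only squirrels, average within each animal, and subtract their group mean from each candidate eye's loss. The 30% threshold applies to that number. I must not subtract the partner eye's change, which may itself be drug damage.

I will also grade coded scans for broken outer bands and lesion extent, since the surgeon needs to know where the patches lie.

The partner eye gets its own result column. Too little is known to predict how often it is hurt, so I will inspect every one before anyone uses it as the healthy standard for graft success.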